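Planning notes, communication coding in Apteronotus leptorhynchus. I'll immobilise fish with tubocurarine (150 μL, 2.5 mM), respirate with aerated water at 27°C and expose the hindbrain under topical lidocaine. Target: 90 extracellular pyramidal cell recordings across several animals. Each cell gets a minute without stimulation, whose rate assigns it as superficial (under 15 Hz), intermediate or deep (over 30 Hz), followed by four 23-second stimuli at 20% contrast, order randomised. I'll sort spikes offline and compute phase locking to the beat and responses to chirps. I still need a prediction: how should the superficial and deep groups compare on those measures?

Before predicting, I want to know whether the preparation changes the cells I am comparing. Tubocurarine silences muscle-derived electric organs, but this species has a neurogenic one, so its discharge persists and beats can still form. The drug also blocks central nicotinic receptors and SK potassium channels, which shape pyramidal cell bursting. That would require appreciable brain concentrations, however, and this charged molecule crosses the blood-brain barrier poorly after systemic injection.

Lidocaine could suppress spikes if it reached the brain or afferent nerves, but a small application to the skin before opening the skull should mainly numb the wound margin. Aerated water at a steady 27°C is physiological and keeps the discharge frequency stable.

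Could drift spoil my labels? Swapping superficial and deep requires a change of more than 15 Hz, whereas I would expect roughly a few hertz over a recording of about three minutes. That moves borderline cells into or out of the intermediate group without reversing the comparison, so rate remains a reasonable proxy for depth.

The prediction then follows from the circuitry. Superficial cells have large apical dendrites, receive strong feedback, burst readily and fall silent during part of each beat cycle. Deep cells receive little of that feedback and modulate a high ongoing rate fairly linearly. Vector strength rewards spikes concentrated at one phase, so faithful tracking need not give a high score.

I expect superficial cells to give larger, burstier chirp responses relative to baseline, depending on chirp phase and ON or OFF type, while deep cells follow the waveform more linearly with smaller proportional changes. Both groups should lock at 20% contrast, with superficial vector strength generally similar or higher. For slow, spatially global beats, below roughly 15 Hz, feedback cancellation preferentially weakens superficial responses, so that locking advantage may disappear or reverse.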